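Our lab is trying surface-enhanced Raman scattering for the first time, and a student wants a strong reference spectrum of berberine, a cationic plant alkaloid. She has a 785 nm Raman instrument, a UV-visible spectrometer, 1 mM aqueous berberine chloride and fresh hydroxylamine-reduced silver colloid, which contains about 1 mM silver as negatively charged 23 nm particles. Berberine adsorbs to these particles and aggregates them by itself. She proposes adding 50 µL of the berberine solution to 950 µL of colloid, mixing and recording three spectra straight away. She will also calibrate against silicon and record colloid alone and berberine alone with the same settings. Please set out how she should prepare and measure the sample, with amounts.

A strong peak at 785 nm needs berberine on silver, particles joined into clusters with narrow gaps, and those clusters still suspended in the beam. Isolated 23 nm particles resonate near 400 nm and enhance weakly at your wavelength, so more berberine need not mean more signal.

Her recipe gives about 50 µM berberine. A 23 nm particle holds roughly 370,000 silver atoms, making the colloid about 2.7 nM in particles, with around 2.7 square metres of surface per litre. Allowing one square nanometre per molecule, a monolayer takes only 4 to 5 µM. She would be adding about ten times that.

This matters because berberine is also her aggregating agent. Partial coverage neutralises the negative charge and lets particles stick. A large excess could coat them rapidly and restabilise them with reversed charge, or instead drive coarse clumping and settling. I cannot tell which from these facts, but either risks a weak spectrum that her blanks would not explain.

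The other worries look smaller. Berberine absorbs far below 785 nm, so fluorescence should be minor. Added salt should be unnecessary because it aggregates the colloid itself, and her silicon and blank measurements cover calibration and background bands.

I would therefore use less berberine and bracket the estimated monolayer. She should dilute 100 µL of stock with 900 µL of water to make 100 µM. To separate 950 µL portions of colloid, she should add 10, 25 or 50 µL of this, each first made up to 50 µL with water, giving 1, 2.5 and 5 µM. Her original mixture can be the fourth sample. She should mix each promptly and record at one, five and ten minutes with identical settings, keeping her planned controls.

I am fairly confident that a few micromolar will work well, though the optimum is uncertain. She should take the concentration and time giving the strongest steady bands, then record her three reference spectra from fresh mixtures made that way.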